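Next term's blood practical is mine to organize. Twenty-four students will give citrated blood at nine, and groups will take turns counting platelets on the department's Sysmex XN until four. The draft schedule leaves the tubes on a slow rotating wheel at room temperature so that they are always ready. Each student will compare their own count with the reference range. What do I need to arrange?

The wheel has to go. Rotation clumps platelets in citrate, and by noon counts would be about 30% down, so healthy students could believe they had thrombocytopenia. Multiplying by 1.1 only fixes the dilution. Even 15 minutes of turning takes off about 10%, perhaps as aggregates too small to register on a smear.

A rack alone will not rescue the schedule, because standing citrate loses about 15% in three hours. EDTA would be my choice if the exercise allowed it. Magnesium sulfate, kept still and read by fluorescence, would cover three hours, but I would not count on it for seven without checking.

Since the class uses citrate, the timing must change. Students will invert their tubes at collection, keep them upright, invert again at the analyzer, count immediately and multiply by 1.1. If someone agitates a tube and gets a low number, we will record the handling and count fresh blood, as the loss is too inconsistent to correct.

I will replace the nine o'clock collection with a draw at the start of each group's slot.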